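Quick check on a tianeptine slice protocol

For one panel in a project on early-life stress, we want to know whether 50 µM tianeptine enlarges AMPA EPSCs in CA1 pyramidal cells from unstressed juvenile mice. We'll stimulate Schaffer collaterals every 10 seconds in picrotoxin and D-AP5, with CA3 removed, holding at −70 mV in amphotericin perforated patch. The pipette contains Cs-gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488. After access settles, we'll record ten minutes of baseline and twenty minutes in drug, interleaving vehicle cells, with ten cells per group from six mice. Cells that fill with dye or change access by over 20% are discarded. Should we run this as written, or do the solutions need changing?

The pipette solution has no ATP or GTP, which would bother me in whole-cell recording, because an effect of tianeptine on AMPA currents may depend on kinase signalling. Amphotericin pores, though, pass small monovalent ions and retain nucleotides and proteins, so the cell keeps its own supply. It keeps its polyamines too, making spermine unnecessary. Caesium will enter, while EGTA and Alexa 488 stay out unless the patch ruptures, which is exactly what the dye exclusion catches.

What separates a drug cell from a vehicle cell over the half hour, besides a change at excitatory synapses? Tianeptine is a mu-opioid agonist, so it could quieten interneurons and alter the apparent EPSC through overlapping inhibition. Picrotoxin already removes the GABA-A component, and internal caesium suppresses postsynaptic GABA-B currents. D-AP5 prevents NMDA-dependent plasticity, and removing CA3 limits recurrent bursting. The concentration is high, but the question is only whether 50 µM enlarges the current, with no claim about receptor or clinical relevance. Any sodium added with the drug is negligible.

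Both groups could share a slow improvement in perforation, which would inflate amplitudes. Waiting for stable access, recording ten minutes of baseline and applying the 20% limit constrain that, and interleaved vehicle cells would reveal what remains. An uncorrected junction potential would shift the true holding voltage, but similarly before and after drug. QX-314 is absent, yet it would barely cross the pores, and modest EPSCs at −70 mV shouldn't trigger escaping spikes.

Stimulating every ten seconds is gentle enough for stable responses, and twenty minutes allows the drug to penetrate the slice. Ten cells per group from six mice is reasonable for one panel when each cell supplies its own baseline.

I'd run it as written, with the solutions unchanged. I'm confident that they suit perforated-patch recording and that the existing controls make this a fair test of whether tianeptine enlarges the EPSC.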